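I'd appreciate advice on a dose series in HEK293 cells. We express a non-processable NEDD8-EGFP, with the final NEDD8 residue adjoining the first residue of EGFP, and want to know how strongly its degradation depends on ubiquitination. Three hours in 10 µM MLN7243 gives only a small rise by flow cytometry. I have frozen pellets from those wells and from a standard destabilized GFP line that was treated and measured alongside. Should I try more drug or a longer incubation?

A cytometer signal reflects both how much reporter is present and how brightly each molecule shines. When NEDD8 directly precedes EGFP in mammalian cells, the fusion hardly shines at all, so even a large buildup yields a small shift like yours. Some of that shift may come from a little cleaved EGFP.

Leave the dose alone and blot your pellets together for GFP, keeping the exposure linear. Look for the fusion at about 36 kDa and free GFP at about 28 kDa. For each line, subtract untreated from treated values, then divide the fluorescence difference by the band difference. A value severalfold below your standard means that flow has been hiding accumulation.

The remedy is a spacer between NEDD8 and EGFP. Eight residues can make the fusion fluorescent while it continues to turn over rapidly. This has not been widely tested, so try two designs and repeat the same calculation in your HEK293 cells. Confirm a short half-life by cycloheximide chase and blotting, and then run your dose series. Until then, judge ubiquitin dependence from the bands.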